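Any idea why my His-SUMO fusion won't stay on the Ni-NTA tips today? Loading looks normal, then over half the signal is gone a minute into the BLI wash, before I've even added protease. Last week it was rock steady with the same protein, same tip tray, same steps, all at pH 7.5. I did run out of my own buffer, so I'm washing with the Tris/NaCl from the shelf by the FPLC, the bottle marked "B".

My bet is that bottle "B" is someone's Ni column elution buffer. On an FPLC, B usually means the eluent, and the typical 250 to 500 mM imidazole would strip a His-tagged protein just this quickly.

Make fresh buffer to last week's recipe, or use something like 20 mM Tris, 150 mM NaCl, pH 7.5. Load two new tips, then wash one in the fresh buffer and one in B. If only the B tip drops, you have your answer.

- If B holds imidazole, changing buffer is the whole fix. Remake any protease or substrate dilutions you prepared in it.
- If it's a high-salt ion exchange buffer, expect an abrupt step that levels off and largely reverses in your usual buffer. Stripped protein won't come back.
- If it contains EDTA or has a low pH, that would also release the protein. Check the pH and ask its owner, and don't reuse tips that may have lost their nickel.

Should both tips drop, try a fresh protein aliquot and tips from an unopened tray, hydrated for at least ten minutes.

Make enough buffer for the baseline, wash and protease dilutions together, since a mismatch at the protease step can look like cleavage. Wait for a flat wash before adding the enzyme.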